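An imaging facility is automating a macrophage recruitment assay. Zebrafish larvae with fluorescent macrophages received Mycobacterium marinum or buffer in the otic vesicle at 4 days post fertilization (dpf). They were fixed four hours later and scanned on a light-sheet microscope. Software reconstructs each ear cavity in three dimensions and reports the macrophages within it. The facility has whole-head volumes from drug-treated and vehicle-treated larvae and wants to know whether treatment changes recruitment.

**1. What will the software miss?**

It will miss recruited cells in the tissue around the ear. Interior counts work at 3 dpf, but at 4 dpf macrophages enter less readily and collect outside. Even a perfect cavity reconstruction therefore understates the response and could conceal a drug effect.

**2. How should the analysis change?**

Expand the mask to include a shell of neighboring tissue. In pilot volumes from untreated wild types, plot macrophage density against distance from the wall, and end the shell where the infected and buffer curves meet. Lock that thickness before comparing treatments. Export cavity and shell counts separately, then add them. For each treatment, subtract the mean buffer total from the mean infected total to allow for resident and wound-attracted cells. A cavity-only pipeline calls for injections at 3 dpf.

**3. What needs verifying?**

The age effect rests on qualitative imaging, and no shell thickness has been validated. Film a few live larvae to see whether cells settle within the mask, and repeat the comparison with thinner and thicker shells.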